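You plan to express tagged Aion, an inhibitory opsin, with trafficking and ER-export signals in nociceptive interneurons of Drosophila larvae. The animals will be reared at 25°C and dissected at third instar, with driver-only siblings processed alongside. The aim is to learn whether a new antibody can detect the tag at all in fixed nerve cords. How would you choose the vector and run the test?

Model answer: Nonspecific staining is the obvious concern, but the driver-only siblings will reveal it.

A strong vector would combine abundant protein with efficient surface delivery, which can upset unstimulated neurons, possibly through leak or overload. This misleads when unlit behavior serves as a reference, since an impaired baseline understates the neurons' role. Behavioral work therefore starts this Aion at 5xUAS, although the potassium channelrhodopsin KCR1 starts at its validated 20xUAS.

Here the readout is antibody binding in fixed tissue. The larvae may well behave abnormally, but that cannot change whether the antibody recognizes the tag. Use the usual 20xUAS vector for plentiful antigen, stain both genotypes together, and image them with identical settings.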